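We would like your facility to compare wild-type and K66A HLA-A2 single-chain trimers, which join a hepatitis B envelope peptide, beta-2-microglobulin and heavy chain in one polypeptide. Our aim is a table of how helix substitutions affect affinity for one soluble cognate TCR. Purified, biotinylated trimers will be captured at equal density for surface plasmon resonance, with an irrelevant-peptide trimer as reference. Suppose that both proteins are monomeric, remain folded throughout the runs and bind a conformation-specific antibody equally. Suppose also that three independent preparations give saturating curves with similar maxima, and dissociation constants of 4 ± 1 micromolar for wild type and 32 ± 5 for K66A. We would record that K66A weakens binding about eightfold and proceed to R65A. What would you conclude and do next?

The difference itself looks solid. Three preparations separate 4 from 32 micromolar well beyond their scatter, and saturation makes both constants credible. Aggregation and gross unfolding don't fit your controls. A large permanently inactive fraction doesn't fit either, since at equal capture it would lower the maximum response.

What does good folding tell us here, though? With ordinary class I complexes, it is reasonable evidence of a bound peptide, because the molecule tends to fall apart when the peptide leaves. A single-chain trimer is built to prevent that outcome. Its tether can keep a poorly held peptide nearby and the protein intact. And I know from HLA-A2's structure, rather than from your data, that lysine 66 contacts the peptide near its amino terminus as well as being accessible to TCRs.

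So K66A might let the peptide flicker between seated and partly lifted states. Would the similar maxima exclude that? They wouldn't if exchange is fast, because enough TCR would pull every molecule into the seated state. You would get the same plateau with a weaker apparent affinity, just as observed. The antibody need not notice, and the irrelevant-peptide reference only subtracts background.

Does this matter if you only want a table of effects? An indirect effect is still an effect, and you haven't claimed that lysine 66 supplies a particular contact. Altered peptide positioning can contribute in untethered complexes too. The danger there would be outright peptide loss during the run, which the tether limits and your maxima argue against. Rebuilding the pair without linkers would address whether the number transfers to native HLA, and a melting curve might hint at mechanism, but neither would change this comparison between matched trimers.

I am therefore confident in the measurement, while its mechanism remains open. Record that K66A weakens this TCR's binding about eightfold in the single-chain trimer, roughly 1.2 kilocalories per mole at room temperature, as the overall effect of the substitution. Then go ahead with R65A under the same protocol.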